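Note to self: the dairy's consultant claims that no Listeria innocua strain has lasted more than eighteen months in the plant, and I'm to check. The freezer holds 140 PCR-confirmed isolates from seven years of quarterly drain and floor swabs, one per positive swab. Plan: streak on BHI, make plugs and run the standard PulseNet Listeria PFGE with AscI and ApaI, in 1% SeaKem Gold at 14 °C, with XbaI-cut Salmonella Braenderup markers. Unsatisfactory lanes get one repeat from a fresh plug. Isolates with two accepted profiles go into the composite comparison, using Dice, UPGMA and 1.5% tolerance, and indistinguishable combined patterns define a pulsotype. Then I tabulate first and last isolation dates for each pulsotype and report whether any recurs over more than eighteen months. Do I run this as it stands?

I am testing a claim that no strain persisted, so one convincing lineage refutes it, and anything that hides a lineage favours the consultant. Quarterly swabs and one isolate per swab can miss residents, but that only limits how strongly I can word a negative. Gel drift could split matching patterns, though the Braenderup markers and tolerance handle that. Two enzymes make chance matches less likely, although even a true match shows recurrence and cannot exclude reintroduction.

What about the lanes I reject? A pattern requires DNA that the enzyme can cut and that stays intact during the run. Poor lysis or a bad plug is usually sporadic, and my repeat should fix it. But some Listeria carry phosphorothioate modifications that make their DNA break during electrophoresis in Tris buffer, giving a smear that looks just like bad preparation. That property is inherited, so a fresh plug would smear again, with either enzyme, while the markers looked fine. Methylation blocking a restriction site could likewise make a strain fail repeatedly.

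My rule requiring two accepted profiles could therefore remove every isolate of one lineage. If that lineage were the long-term resident, I would produce a tidy table agreeing with the consultant after discarding the counterexample. I don't know that any of my 140 behave this way, but the plan would never tell me. Thiourea in the running buffer usually prevents this degradation and costs almost nothing.

I'm confident the method is suitable and the exclusion rule needs changing. I'll run the PFGE, adding about 50 µM thiourea to the buffer when repeating any smeared lane. Isolates that still lack two profiles will stay in the table with their dates and locations, and I'll sequence them before reporting that no strain recurred beyond eighteen months.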